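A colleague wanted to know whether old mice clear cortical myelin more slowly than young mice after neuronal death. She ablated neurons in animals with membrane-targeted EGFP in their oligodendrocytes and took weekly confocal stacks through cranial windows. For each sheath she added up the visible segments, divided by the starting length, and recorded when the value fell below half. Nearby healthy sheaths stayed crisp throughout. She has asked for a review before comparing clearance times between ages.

Collect the length series with two-photon excitation before comparing clearance times. A sheath that has lost its axon can persist as bright segments connected by thin, dim membrane, which confocal can miss. Summing segments counts that membrane as cleared, so the halfway point probably arrives too early. If thinning differs with age, it could pass for a difference in clearance. Crisp neighbors and division by starting length offer no protection, because only affected sheaths dim, and they do so after baseline.

The repeat should go as follows.

1. Image every session at 920 nm, or at 950 nm to avoid exciting a cerulean label. A 20×, 1.0 NA water objective and 1.5 µm z-steps are suitable.
2. Fix power, averaging, and threshold beforehand on sheaths whose axons are already gone, so that faint connections rise above background.
3. Select sheaths roughly parallel to the pia, save their baseline traces, and align later stacks by neighboring structures.
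4. Trace on projections of about eight slices, and examine each apparent break in single slices at raised contrast.
5. Treat bright segments and dim connections as one sheath. Deduct only shortened ends and signal-free gaps longer than about 1.5 µm, a working convention.
6. Calculate 100 × current length / baseline length, and take the halfway times from these values.
7. If compaction is of interest and spectral confocal reflectance is available, merge reflections at 448, 488, 552, and 638 nm and divide reflective length by EGFP length. Keep this separate, since reflectance can fade while membrane remains.

Evidence for the bias is only qualitative, and two-photon may miss some membrane too. She should image degenerating and healthy sheaths in both modes in one session, where a shortfall limited to the degenerating ones estimates her error. Meanwhile, her present curves are likely lower bounds on what remains.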